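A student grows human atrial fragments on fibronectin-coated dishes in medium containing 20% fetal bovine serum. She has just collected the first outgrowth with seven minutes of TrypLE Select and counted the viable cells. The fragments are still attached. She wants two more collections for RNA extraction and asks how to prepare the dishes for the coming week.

**1. When can collecting outgrowth compromise the next collection?**

It can happen in serum-free culture. TrypLE probably strips fibronectin, and defined medium may supply no replacement, so emerging cells cannot hold on. Such dishes should receive 10 µg/mL fibronectin after each collection.

**2. Which detail settles her case?**

Her medium contains 20% serum, which supplies attachment proteins at every feed.

**3. What should she do now?**

She should rinse out the enzyme gently, add her usual medium and collect again near confluence. She has no reason to add a coating step.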